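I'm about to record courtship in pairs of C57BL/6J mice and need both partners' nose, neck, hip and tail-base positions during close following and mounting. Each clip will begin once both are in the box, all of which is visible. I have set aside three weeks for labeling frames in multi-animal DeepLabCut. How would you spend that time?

Save part of it for a second model. Multi-animal DeepLabCut drops keypoints when similar mice overlap, as they will in mounting. Extra labeling brings little, although the evidence for that is limited and comes from a version that cannot add missing points during refinement.

First, hand-label mounting clips reserved for testing. Train your planned tracker with six points per mouse, and divide its correct points by all true points, including those it skipped.

If skipped points dominate, repair the identity swaps and draw two points on each partner, say blue for the male and red for the female. Start a single-animal EfficientNet_b0 project with `blue_neck`, `red_neck` and so forth. Label by color, estimating whatever the partner hides. Train and predict on marked footage, adding about 200 frames per round until test accuracy stops climbing.

Expect more correct points, and sometimes more misplaced ones. Versions after 2.2.3 and transfer to new pairs need checking, so include untrained pairs in the test. Tally misplacements and identity errors separately, and use the second model if it gets more right with misplacements you can accept.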